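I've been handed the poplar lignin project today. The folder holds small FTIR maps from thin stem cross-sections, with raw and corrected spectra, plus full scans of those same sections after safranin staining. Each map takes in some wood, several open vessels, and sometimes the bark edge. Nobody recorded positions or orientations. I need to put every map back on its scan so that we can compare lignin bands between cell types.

These pixels come about in two ways: light either crosses plant material or passes through an opening. Within the material, absorbance and safranin report different things, so I expect weak agreement between clusters. Openings, though, should be openings in both images.

Plain mutual information (MI) doesn't know that. It would happily reward my fiber cluster for sitting on bare slide, so a half-empty window beside the bark could beat the right one. Merely naming a background class leaves that reward intact. I need a penalty on material meeting emptiness, with no rules about which plant clusters match.

First, then, I'll label empty pixels 0 on both sides. I'll threshold integrated absorbance in the raw files, because scattering correction effectively normalizes spectra and would make the vessels look filled. For the scans, I'll estimate the blank slide's color, subtract it in optical density, and flag what is nearly white.

Next I'll resample to one pixel size and apply k-means to the foreground, trying eight infrared and ten safranin clusters. Each trial placement gives me a joint frequency table, zeros included. From it I get MI, the fraction b empty on both sides, and the fraction m empty on just one.

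The quantity I'll maximize is restricted mutual information, RMI = MI + m·log(1−α) + b·log(1 + αm/b). I'll work entirely in bits, set α = 0.25, and treat the last term as zero whenever b is zero.

Unknown angles may make brute force too slow. If so, I'll register each map against itself and let the peak widths set my coarse shift and angle steps. Then I'll keep halving those steps near high scores, without altering the images.

The method's track record is in colon, lung, and bladder, so wood needs checking. I want overlapping rays and vessels, little mask disagreement, and the same answer with different cluster counts and α from 0.2 to 0.4. If I can't identify a map's empty pixels, the penalty will simply steer away from blank slide, so I'll examine vessel-rich fields especially closely.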